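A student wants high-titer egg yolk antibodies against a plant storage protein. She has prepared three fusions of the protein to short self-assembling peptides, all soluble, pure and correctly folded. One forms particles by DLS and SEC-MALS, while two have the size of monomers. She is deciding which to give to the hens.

Light scattering reports the species present in the measuring cell. Weak assemblies separate on dilution, so two instruments can agree on monomer without revealing how a fusion behaves after injection. Such a fusion can still be markedly more immunogenic, and it follows that size cannot justify rejecting it.

She should therefore test all three beside the unfused protein, keeping antigen boundaries, dose and adjuvant identical, and compare titers against antigen and peptide. Evidence for this benefit is limited and may not extend to hens, so her own titers must decide.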